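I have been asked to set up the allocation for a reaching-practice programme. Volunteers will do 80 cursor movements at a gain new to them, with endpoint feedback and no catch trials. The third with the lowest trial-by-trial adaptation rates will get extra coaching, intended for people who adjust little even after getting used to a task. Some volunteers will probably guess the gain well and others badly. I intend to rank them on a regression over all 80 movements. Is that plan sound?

As it stands, my ranking could send people to coaching for a bad first guess. Rates are lower early in this task than late, likely because the mapping is still being learned. A long string of diminishing overshoots depresses a full-session estimate, whatever the person does afterwards.

I need each volunteer's settled trials. Starting with the final 10, I will compute a robust mean error and its 95% confidence interval, extend backwards trial by trial to the beginning, and retain the stretch with the tightest interval. There I will fit e[t+1] − e[t] = b0 + b1·e[t] to the signed errors and use −b1.

That selection behaves consistently in simulation but has no established advantage in people. Since allocations depend on it, I will also rank on the final 30 trials and on all 80. Independent noise scores near one, so I will not call anyone a good corrector for a rate that repeated shuffles of their late errors also produce.

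I will allocate on the settled rates if the two late rankings agree. If they conflict or errors still drift, I will first collect more trials.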